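A rule learned on one group quietly credits every other group with the same habits. In fossil lobsters, intact shell layering is taken to mark a carcass. Thin-shelled prawns can keep that layering in their moults, possibly because they resorb less, so the lobster rule turns cast shells into dead animals. The sign needs testing on independently identified prawns.

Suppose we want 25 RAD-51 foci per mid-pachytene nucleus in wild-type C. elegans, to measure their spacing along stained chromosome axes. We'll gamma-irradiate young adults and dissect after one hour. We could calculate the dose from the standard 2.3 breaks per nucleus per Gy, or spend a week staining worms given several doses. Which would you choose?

The calculation trusts a link between an event and its visible sign, with a rate established elsewhere. Such rules return the answer that suited their original subjects. Mammalian cells and crossover markers are our lobsters, and pachytene foci are our prawns, though only the logic is shared. Allowing for endogenous foci, you'd give about 9 Gy, and might get under half your target.

Spend the week. These nuclei can add only about 0.7 foci per Gy by one hour, roughly a third of the calculated yield, for reasons unresolved. Think of 12 foci at 10 Gy and 25 at 30 Gy, but check, since laboratories disagree. Count six or more gonads each at 0, 10, 20, 30 and 45 Gy, across two replicates. For spacing measurements, favour a final dose no higher than 30 Gy, as the normal preference for the chromosomes' outer thirds can vanish by 60 Gy.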